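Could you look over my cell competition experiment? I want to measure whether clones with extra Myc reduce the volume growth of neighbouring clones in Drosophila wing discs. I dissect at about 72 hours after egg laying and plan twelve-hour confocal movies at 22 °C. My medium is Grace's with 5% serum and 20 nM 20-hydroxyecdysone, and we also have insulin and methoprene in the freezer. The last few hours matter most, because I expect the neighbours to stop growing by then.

Add adenosine deaminase at 8.3 ng/ml from the moment you dissect (41.5 µl of fresh 10 µg/ml solution per 50 ml). Discs this young can stall in your medium while looking healthy, which could mimic or mask competition. The enzyme removes extracellular adenosine, a possible brake on proliferation.

The support is qualitative, so first culture siblings lacking Myc clones with enzyme or vehicle, and compare late volume growth and mitoses. Consider insulin, oxygen and compression if that fails to help. Leave the methoprene frozen, as it reportedly brought no benefit.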